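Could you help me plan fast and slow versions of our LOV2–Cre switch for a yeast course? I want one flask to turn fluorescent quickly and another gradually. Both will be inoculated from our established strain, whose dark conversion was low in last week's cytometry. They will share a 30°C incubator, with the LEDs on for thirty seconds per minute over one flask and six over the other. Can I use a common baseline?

Yes. Separate baselines matter when speed is tuned by mutating LOV2, which often raises dark activity and may change deactivation much less than isolated-domain values suggest. That evidence is mixed, so any future mutant needs checking beside its parent.

Your flasks contain the same protein, and only the lighting differs. Split one starter culture into the two lit flasks and a foil-wrapped control. Sample all three together, measure the ceiling with prolonged light, and plot (light − dark)/(ceiling − dark) against time. Read the difference as the effect of illumination.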